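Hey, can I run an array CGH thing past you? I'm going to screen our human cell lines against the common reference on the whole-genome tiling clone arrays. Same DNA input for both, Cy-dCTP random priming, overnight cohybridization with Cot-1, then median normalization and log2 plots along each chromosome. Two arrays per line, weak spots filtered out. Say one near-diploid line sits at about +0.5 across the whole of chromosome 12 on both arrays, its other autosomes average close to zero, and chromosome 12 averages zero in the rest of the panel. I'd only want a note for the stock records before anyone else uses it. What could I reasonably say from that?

The signal begins as DNA pooled from many cells, so extraction preserves average copy number while losing information about individual cells and chromosome structure. Equal input and median normalization then remove absolute ploidy, but the line is known to be near-diploid, and a single gained chromosome barely moves the median. Three copies against two should give a log2 ratio of +0.58.

During random priming, dye-linked dCTP could be incorporated unevenly according to GC content, producing waves in the ratios. To explain this result, that bias would have to raise one channel by about 40% along all of chromosome 12, on both arrays, in only one line. Chromosome 12 has fairly ordinary, mixed base composition, and GC effects would show regionally across the genome, especially on chromosomes such as 19 and 22. With the other autosomes near zero, this explanation does not hold up. The flat chromosome 12 in the rest of the panel likewise argues against a fault in the reference or the clones.

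At hybridization, some labelled repeats escape Cot-1 blocking and bind to many spots. Together with residual background, this pulls ratios towards zero, while filtering removes the least reliable spots without creating a chromosome-wide gain. The observed +0.5 corresponds to about 2.8 copies, which fits either slightly compressed trisomy in all cells or trisomy in roughly 80% of them. That ambiguity affects the estimated proportion but leaves the gain intact.

A reasonable stock note would read: "Array CGH shows a gain of whole chromosome 12 (log2 ratio about +0.5 on two arrays), consistent with trisomy 12 in most or all cells of this near-diploid line. No other whole-autosome imbalance was detected." The passage number, date and reference DNA should accompany it. FISH or a karyotype would be needed only if someone later wants the exact cell fraction or the arrangement of the extra copy.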